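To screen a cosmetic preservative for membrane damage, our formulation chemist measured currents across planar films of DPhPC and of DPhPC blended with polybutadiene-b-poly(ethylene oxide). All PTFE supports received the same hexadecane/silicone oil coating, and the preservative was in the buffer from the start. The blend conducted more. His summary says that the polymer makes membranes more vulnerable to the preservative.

That summary may blame the preservative for a leak that would exist without it. Matching the coatings does not match the seals, because DPhPC tolerates silicone oil while this blend reportedly leaks with it. He should prepare both on silicone-free supports with 4% v/v hexadecane in pentane, confirm baseline conductance below roughly 0.1 nS, and only then add preservative and measure each membrane's increase. Support for the oil effect is limited to one short copolymer, so preservative-free blanks of both compositions with both coatings should establish whether it applies here.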